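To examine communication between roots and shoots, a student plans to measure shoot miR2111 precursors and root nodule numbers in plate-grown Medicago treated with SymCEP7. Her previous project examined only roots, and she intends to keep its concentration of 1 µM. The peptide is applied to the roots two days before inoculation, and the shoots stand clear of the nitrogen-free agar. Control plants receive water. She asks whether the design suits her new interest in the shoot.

The nodulation response to a given SymCEP7 concentration depends on where the peptide is applied.

Question 1. When does reusing a root concentration cause trouble?

Answer. Trouble arises when the solution goes directly onto the shoot. That route bypasses the root endodermis, which probably limits how much peptide reaches the shoot receptor CRA2. On cotyledon petioles, 10 pM to 10 nM increases nodule number, 100 nM does nothing detectable, and 1 µM makes nodules fewer and later.

Question 2. Does this student need a lower concentration?

Answer. She does not, because her peptide still enters through the roots. Sampling the shoot changes nothing about delivery. She should keep 1 µM, which is about the best root dose. Dropping to 10 nM would lose the promotion she wants to study.

Question 3. How should she proceed?

Answer. She should follow her plan. Her two-day pretreatment allows the roughly 48 hours needed for peptide to reach the root vasculature. She can harvest shoots from one set of plants, count nodules on another at 14 days, and compare each with its water controls.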